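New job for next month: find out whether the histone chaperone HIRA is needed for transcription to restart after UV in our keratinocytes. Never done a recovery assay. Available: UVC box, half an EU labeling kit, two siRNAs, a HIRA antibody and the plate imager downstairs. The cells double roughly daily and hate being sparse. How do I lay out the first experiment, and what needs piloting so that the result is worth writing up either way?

I'd run an EU time course in 96-well imaging plates, comparing nontargeting siRNA with each HIRA siRNA separately. Use unirradiated cells and 2, 8 and 24 hours after UV, in triplicate wells. Transcription should fall sharply by 2 hours and largely recover by 24, so a restart defect appears as a similar fall with poorer recovery.

Pilot the knockdown and density first. Try 10 to 20 nM siRNA, seeding to reach about 70% confluence at irradiation 48 hours later, and blot at 48 and 72 hours to cover the recovery window. If that means seeding too sparsely, transfect in dishes and replate the day before UV.

Then pilot 5, 10 and 20 J/m², measured with a UVC meter, and choose a dose that at least halves EU signal but allows recovery with little cell loss. Irradiate with the lid off and medium removed, shielding controls with foil. Well walls can cast shadows, so image the centers. Start with 0.5 to 1 mM EU for the hour before fixation. Using 40 to 50 µl of click mix per well stretches the kit, but check that you have enough for three independent experiments.

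For a negative result to count, you need convincing depletion and proof that the assay detects failed recovery. I'd buy a CSB siRNA for that. Include wells without EU and wells given actinomycin D to define background, and use one plate per time point, each with its own unirradiated controls.

Measure mean nuclear EU in at least several hundred cells per well, normalizing each siRNA to its own unirradiated value, because HIRA loss may alter basal transcription. Exclude nucleoli if the imager resolves them, and use the DNA stain to track cell loss and cycle shifts. Treat independent experiments as your replicates.

If both siRNAs impair recovery, follow with an siRNA-resistant rescue and a 48 hour point to distinguish delay from failure. If neither does while CSB knockdown blocks it, you have a reportable negative at that level of depletion. That leaves the requirement open, since residual HIRA might still reach damaged chromatin despite a faint band. To check, irradiate through a micropore filter and compare HIRA staining at damage spots in control and knockdown cells, from minutes after UV through recovery. If it still arrives, even late, move to a knockout or degron.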